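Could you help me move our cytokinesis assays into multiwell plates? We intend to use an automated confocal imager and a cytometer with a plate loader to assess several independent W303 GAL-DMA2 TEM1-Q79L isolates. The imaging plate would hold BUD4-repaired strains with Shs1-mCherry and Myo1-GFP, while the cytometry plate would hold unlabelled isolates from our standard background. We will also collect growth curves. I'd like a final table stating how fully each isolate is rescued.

Fill both plates with the same strains, and give them controls with the same BUD4 allele. Under DMA2 overexpression, TEM1-Q79L restores septin clearance and growth in both of your backgrounds, but fully restores division by cytometry only with the standard bud4 truncation. Your proposed layout would label the imaged cells completely rescued when they are not.

1. Confirm BUD4 in every isolate. Use your labelled, repaired set throughout, including wild-type and GAL-DMA2-only controls on each plate.

2. Grow each strain in raffinose and divide that culture among the assays, keeping an uninduced portion to check its health.

3. Induce the imaging wells for about 90 minutes. Record both markers every 2 minutes for 2 hours at 30 °C, using only as many wells as the instrument can revisit in that interval.

4. Arrest the cytometry cultures in G1. Add 1% galactose 30 minutes before releasing them into raffinose plus galactose at 30 °C. Fix samples through the cycle, stain the DNA, and look for the 1C peak to reappear.

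5. Give septin clearance, ring constriction, division and growth their own columns. A good growth curve cannot fill in the division column.

6. If an isolate regains its 1C peak normally and the GAL-DMA2-only control does not, record rescue in that background and build nothing further. Expect your repaired isolates to fall short, however. For those, digest the cell walls to see whether the cells are simply attached, since the cytometer counts a joined pair once.

7. Run GAL-DMA2 strains carrying the native truncation, with and without TEM1-Q79L, through the same protocol. Do not use a bud4 deletion, which by itself clears septins in most DMA2-overexpressing cells, whereas the truncation leaves splitting blocked.

8. Attribute a shortfall to BUD4 only where rescue differs between alleles. Enter any isolate that constricts and grows without a normal 1C return as partially rescued, with its allele beside it.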